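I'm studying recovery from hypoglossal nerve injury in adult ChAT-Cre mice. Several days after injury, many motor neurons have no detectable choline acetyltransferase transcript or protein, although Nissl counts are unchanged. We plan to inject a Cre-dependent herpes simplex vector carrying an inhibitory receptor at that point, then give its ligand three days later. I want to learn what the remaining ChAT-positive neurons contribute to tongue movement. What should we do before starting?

You could wrongly credit the whole effect to ChAT-positive neurons. Cells that recently lost ChAT transcript and protein may still contain Cre, so your fast vector could put the receptor in them too. First, co-stain Cre protein and ChAT in injured and sham mice on the planned injection day. If injury raises the ChAT-negative fraction of Cre-positive cells while Cre totals stay level, expect to target both populations, and count and report both. Evidence for retention comes only from limited neonatal work, so this stain must settle the matter for your adults.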